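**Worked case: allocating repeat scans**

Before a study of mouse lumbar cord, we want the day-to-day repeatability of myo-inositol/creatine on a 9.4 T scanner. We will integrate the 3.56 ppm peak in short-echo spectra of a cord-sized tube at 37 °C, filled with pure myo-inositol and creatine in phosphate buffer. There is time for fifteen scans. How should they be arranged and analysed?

A quantity read from a single position may include anything else that lands there. Thus an oligonucleotide drug's albumin-sized peak in plasma can persist without albumin, possibly because other carriers are equally large. In living lumbar grey matter, glycine appears to dominate at 3.56 ppm, so increases cannot simply be read as myo-inositol or gliosis.

Such confusion needs a second contributor, and this tube contains no glycine. Its peak belongs to myo-inositol.

Integrate as planned, with fixed limits. Run three scans on each of five days, repositioning and shimming each time. Use one-way analysis of variance to separate within-day from between-day variation, and report both as coefficients of variation for the tube.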